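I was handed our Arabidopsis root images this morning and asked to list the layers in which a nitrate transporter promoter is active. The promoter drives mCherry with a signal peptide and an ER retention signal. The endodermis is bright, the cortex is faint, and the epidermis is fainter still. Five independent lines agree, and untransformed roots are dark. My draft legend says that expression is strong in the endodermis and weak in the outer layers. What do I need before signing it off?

A fading pattern can arise when some mCherry never enters the ER and travels through plasmodesmata into neighboring cells. All five lines share the construct, so their agreement cannot exclude that. I need thin, highly magnified confocal sections through cortical and epidermal nuclei, with exposure set for those layers. A network and a ring around a dark nucleus would support expression. If only the nucleus and cytoplasm glow, while the endodermis shows ER signal, I will write that the outer layers probably receive mobile protein, although weak transcription remains possible.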